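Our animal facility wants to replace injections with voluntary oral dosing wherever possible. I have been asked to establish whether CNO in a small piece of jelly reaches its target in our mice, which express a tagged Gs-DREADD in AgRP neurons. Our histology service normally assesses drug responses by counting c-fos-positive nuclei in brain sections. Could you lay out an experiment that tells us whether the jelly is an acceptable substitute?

Ask the service to judge delivery by phosphorylated CREB (pCREB). Although CREB helps regulate the Fos gene, Gs stimulation of AgRP neurons can raise pCREB and drive prolonged eating without a measurable c-fos increase. It is Gq stimulation that gives c-fos, with little pCREB response. With the routine stain, both routes could look inactive, or look equivalent even if the jelly delivered nothing.

1. Train the mice to eat plain jelly, so that dosing needs no food restriction. Fasting itself raises pCREB in these cells. Test fed animals early in the light period.
2. Pilot the reference treatment first, giving saline or 1 mg/kg CNO intraperitoneally and perfusing at two hours. Then pilot the jelly at several intervals, since absorption may differ.
3. Include a vehicle group for each route and reporter-only mice given CNO. A separate group fasted for 20 hours supplies a positive control for pCREB.
4. Immunostain the tag alongside pCREB, because a working receptor may show no native fluorescence. With the slides coded, calculate 100 × (double-positive cells) / (tag-positive cells) per mouse.
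5. Take the pilot's pCREB increase, Δ, and between-animal standard deviation, σ. Detecting that increase with 80% power at two-sided α = 0.05 takes roughly 16(σ/Δ)² + 1 animals per group. Showing that two routes agree closely usually takes more.
6. Decide beforehand how large a difference between routes you can tolerate. Accept the jelly if it raises pCREB above vehicle and the confidence interval for the route difference lies within that margin. In separate animals, follow food intake for 72 hours as a functional check.

The split between these markers rests on little evidence, at a single injected dose and time. Keep c-fos as a secondary stain in your pilots, with Gq-activated tissue as its positive control, and never reject an animal for lacking it.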